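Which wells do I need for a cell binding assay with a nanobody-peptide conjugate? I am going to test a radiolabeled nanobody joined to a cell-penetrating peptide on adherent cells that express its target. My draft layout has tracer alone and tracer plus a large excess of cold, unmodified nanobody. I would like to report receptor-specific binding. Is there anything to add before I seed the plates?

Add receptor-free cells, both with and without the cold nanobody. Your layout assumes that the blocker removes all receptor binding and nothing else. Yet an anti-EGFR nanobody carrying L-penetratin binds substantially to nominally receptor-negative HEK293 cells, and peptide-free nanobody blocks part of that binding. This happens in monolayers at 37 °C with picomolar tracer and micromolar blocker. Its reach beyond that system isn't established, so check your own conjugate.

1. Obtain cells verified to lack the receptor, ideally a knockout of your line.
2. Run both lines with and without blocker, in replicate and under matched conditions. Do this for every peptide and stereoisomer you use.
3. Calculate total minus blocked binding for each line.
4. Examine the drop on the receptor-free cells. If it exceeds replicate scatter, some blockable signal is independent of the receptor.
5. In that case, first try subtracting it from the drop on the positive cells.

Until you have that comparison, call your difference "blockable." Don't present it as a minimum for receptor binding either. Incomplete competition makes it too small, but displaced off-target binding makes it too large.

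You may be wondering whether these steps are certain to deliver the true receptor binding. You can rely on the control, because binding lost from cells with no receptor cannot have been receptor binding. That is why verification matters: on a line that is merely reputed to be negative, a drop might come from a little receptor, and subtracting it would discard real signal. Step 5 is only worth trying. It is unvalidated and assumes that both lines have the same displaceable background. So seed the extra wells, and if you make the correction, show it as an estimate alongside the original difference.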